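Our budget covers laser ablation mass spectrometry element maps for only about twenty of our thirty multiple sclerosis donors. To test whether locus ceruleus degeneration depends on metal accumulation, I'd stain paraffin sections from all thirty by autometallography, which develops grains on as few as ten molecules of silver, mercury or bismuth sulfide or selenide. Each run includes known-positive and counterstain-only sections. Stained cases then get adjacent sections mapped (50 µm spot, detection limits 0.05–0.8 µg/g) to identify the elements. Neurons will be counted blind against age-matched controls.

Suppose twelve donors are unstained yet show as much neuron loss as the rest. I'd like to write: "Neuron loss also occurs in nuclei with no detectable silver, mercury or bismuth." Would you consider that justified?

If neuron loss occurs without these metals, some donors should show depleted but unstained nuclei, as proposed. The issue is whether nuclei containing the metals could look the same.

A failed staining run would be exposed by the known-positive sections, and counterstain-only sections help distinguish neuromelanin from grains. Blind counts against age-matched controls support the neuron loss itself. Sensitivity also looks ample, but the ten-molecule figure applies only to sulfide or selenide clusters that catalyse development. Metal in other forms, such as methylmercury or some protein-bound species, can remain unstained at much higher concentrations. The positive controls cannot reveal this, since they contain the reactive form.

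Mass spectrometry detects the elements regardless of chemical form, so it could separate these explanations. Yet the plan sends only stained cases for mapping, leaving the twelve donors on whom the sentence rests unexamined by the one method that could contradict it. Although a 50 µm spot may dilute sparse deposits below detection, it could readily find diffuse metal that the stain misses. The sentence is therefore not justified under the present design.

The existing budget can repair this. I recommend mapping all twelve unstained donors and using the remaining eight maps on stained cases, to identify their elements and confirm that mapping detects known deposits. The sentence can then be written for those donors with neuron loss who are negative by both methods, with the detection limits stated. It should also specify "at autopsy", because metal-bearing neurons may have died and been cleared, so even a double negative would not establish that the degeneration began independently of metal.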